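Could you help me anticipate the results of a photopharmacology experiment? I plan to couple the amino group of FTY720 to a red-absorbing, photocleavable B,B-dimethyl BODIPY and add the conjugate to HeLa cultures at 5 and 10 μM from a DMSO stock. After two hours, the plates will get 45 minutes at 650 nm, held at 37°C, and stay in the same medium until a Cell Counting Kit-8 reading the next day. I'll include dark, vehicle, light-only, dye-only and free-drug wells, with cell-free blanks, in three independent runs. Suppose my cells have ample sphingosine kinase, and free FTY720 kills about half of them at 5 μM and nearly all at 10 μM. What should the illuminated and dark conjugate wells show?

FTY720 depends on its free amino group for its sphingosine-like behaviour. Sphingosine kinase converts it to the phosphate that acts on S1P receptors, while killing at several micromolar is mainly due to the unphosphorylated drug, through effects such as PP2A activation and disrupted nutrient transport. Attaching a bulky BODIPY to that amine, usually as a carbamate, removes its positive charge and should suppress both kinds of activity. The linkage should be largely stable in the dark. Red light cleaves it, and loss of carbon dioxide restores ordinary FTY720. Because you leave the medium on, the released drug has overnight to act.

The main question is whether enough will be released. Red-absorbing BODIPY cages have low quantum yields, but they absorb strongly, and methyl groups on boron improve cleavage. At an illustrative 10 mW/cm², each molecule would be excited roughly ten thousand times or more in 45 minutes, enough for extensive cleavage even at an efficiency of around 0.1%. Each conjugate can supply at most one drug molecule, however, and side reactions usually keep the yield below that. The dye can also generate some singlet oxygen, and your illuminated dye-only wells will indicate whether that adds to the killing. The cell-free blanks cover any dye contribution to the absorbance reading.

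You should therefore expect the dark conjugate wells to stay close to vehicle at both concentrations, and the illuminated wells to show a clear, dose-dependent loss of viability. With efficient release, killing should approach that of the free drug, up to about half the cells at 5 μM and most of them at 10 μM. Somewhat weaker killing would be unsurprising. For example, a 50% yield would make the 10 μM wells resemble 5 μM free drug. The clearest contrast between light and dark should be at 10 μM.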